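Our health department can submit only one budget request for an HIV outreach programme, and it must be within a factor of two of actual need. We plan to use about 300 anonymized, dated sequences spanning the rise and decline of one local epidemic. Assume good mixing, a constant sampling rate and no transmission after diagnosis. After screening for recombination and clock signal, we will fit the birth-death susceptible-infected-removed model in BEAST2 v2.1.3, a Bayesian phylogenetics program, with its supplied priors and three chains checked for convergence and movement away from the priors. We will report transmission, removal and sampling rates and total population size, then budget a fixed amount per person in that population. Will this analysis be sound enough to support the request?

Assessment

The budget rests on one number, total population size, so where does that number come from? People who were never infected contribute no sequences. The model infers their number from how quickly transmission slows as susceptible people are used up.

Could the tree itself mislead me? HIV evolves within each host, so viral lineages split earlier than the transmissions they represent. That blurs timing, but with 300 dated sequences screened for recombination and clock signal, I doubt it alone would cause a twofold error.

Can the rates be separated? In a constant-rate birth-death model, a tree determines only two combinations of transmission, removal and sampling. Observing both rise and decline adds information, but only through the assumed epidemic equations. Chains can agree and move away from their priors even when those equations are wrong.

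Could the population estimate fail even when the equations are right? Early growth depends on the per-pair transmission rate multiplied by the population, so five times as many people with one fifth of that rate initially look the same. The decline helps separate them, but if it does so weakly, priors and computational approximations can steer the answer. All three chains share those influences, and constraining the product can move both parameters from their priors without locating either.

That argument gives neither the direction nor the size of any error, which are known only from experimental tests of the software. With its supplied priors, this version can overestimate population size roughly fivefold while estimating removal and sampling well. The cause is unsettled, the evidence is thin and results differ between laboratories, so it needs checking in your setting.

I would not submit on this analysis alone, because the request could be severely inflated. First run the identical pipeline on simulated epidemics resembling yours, with known populations, and use its estimate only if recovery is reliably within twofold.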